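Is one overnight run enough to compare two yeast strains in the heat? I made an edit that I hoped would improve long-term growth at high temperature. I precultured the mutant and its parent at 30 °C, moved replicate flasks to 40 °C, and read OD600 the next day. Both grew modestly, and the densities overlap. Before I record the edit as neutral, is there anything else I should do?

Yes, keep them dividing at 40 °C for about a week. Strains that look identical for the first day or two after warming can separate later, so your run leaves the question open. Material inherited from the cool preculture may be responsible, although this hasn't been tested. Only further doublings dilute it, and an old, saturated flask provides few.

Set up five lineages per strain, each from its own colony, at OD600 0.1. Measure them at 24 hours, dilute back to 0.1 in fresh medium, and repeat for seven passages. The volume to carry over is 0.1 × final volume / measured OD600, so a reading of 2.0 calls for 1 mL plus 19 mL of medium.

Graph all the daily densities, because the delay in your strains is unknown, and keep going until both trends are level. Then run a two-sided Welch's t-test on one mean per lineage, taken over a window chosen beforehand, such as the final three passages. Trust a lead that holds across days and lineages.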